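Apply copper sulfate before immunolabeling in cleared archival tissue

In thick archival human formalin-fixed, paraffin-embedded (FFPE) tissue prepared for solvent clearing, copper sulfate applied after immunolabeling suppresses the specific signal. That order is common for thin sections, where copper reduces lipofuscin autofluorescence, so it is easy to carry over to blocks. Applied before labeling, copper largely removes the background while preserving the signal, and the benefit lasts through staining and clearing.

For a workable starting protocol, deparaffinize the block, preclear it overnight in 2:1 dichloromethane:tetrahydrofuran (THF), and rehydrate. Bleach in 28% hydrogen peroxide with 4% THF for 20 hours at 4°C in darkness, then wash in PBS twice for one hour each. Incubate pigmented blocks in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5, for three hours at room temperature in darkness, shaking at 50 rpm. Wash in PBS twice for one hour each and then overnight. Continue with antigen retrieval where needed, permeabilization, blocking and immunolabeling. Finally, wash, dehydrate in THF, delipidate in dichloromethane and clear in dibenzyl ether.

Copper ions can quench fluorophores, so one possible explanation for the loss is that copper acts on the label already bound in the tissue. Alternatively, hours in acidic buffer could strip antibodies or damage the label. Treating first avoids either problem, because the antibodies are not yet present.

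Results differ between labs, so check the order on matched spare pieces with copper applied before staining, applied after staining and omitted, comparing signal and pigment background at the surface and center with identical imaging settings. Keep pretreatment if it gives the best contrast, use either order if both work, skip copper if untreated background is acceptable, and try a lower dose or another quencher if both orders fail.

The order effect is known from archival human blocks processed with aDISCO and imaged by light-sheet microscopy. It may not hold for every fluorophore, with milder copper treatment, or in fresh tissue or aqueous clearing, so treat copper after labeling as a risk there rather than a certain failure. It gives no reason to change a thin-section protocol that already works.

For pigmented archival blocks headed for solvent clearing, make it your default to apply copper sulfate after bleaching, wash it out thoroughly, and only then immunolabel.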